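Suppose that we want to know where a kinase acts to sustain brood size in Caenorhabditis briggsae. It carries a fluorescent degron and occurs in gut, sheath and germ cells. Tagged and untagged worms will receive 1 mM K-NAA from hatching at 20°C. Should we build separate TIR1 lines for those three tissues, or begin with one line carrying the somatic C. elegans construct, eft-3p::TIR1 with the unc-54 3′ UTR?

Auxin might itself reduce broods, but the treated, untagged worms will reveal that. The weaker point is that the single line relies on a selectivity claimed in another setting. A selective tool can reach populations that nobody examined, and their contribution is then credited to the intended one. Calcein, for instance, is used to follow bone in zebrafish, but also enters dead cells on skin spikes of the jaw, which get measured as mineral.

Here the unintended population would be germ cells. If they lost the kinase, a small brood would be wrongly blamed on the soma.

In C. elegans, this construct can strongly deplete a germline target under auxin, probably through weak TIR1 expression there. Laboratories report mixed results, and for C. briggsae it is only a suspicion, so build the separate lines and check each one. At the planned dose, duration and stage, average kinase fluorescence over about three distal gonad regions, located with an independent germline marker. Subtract the background from untagged worms, and compare with tagged worms lacking TIR1. Then see which depletion reduces the brood. Assign a somatic role only if a gut or sheath line does so while germ cells measurably keep their kinase.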